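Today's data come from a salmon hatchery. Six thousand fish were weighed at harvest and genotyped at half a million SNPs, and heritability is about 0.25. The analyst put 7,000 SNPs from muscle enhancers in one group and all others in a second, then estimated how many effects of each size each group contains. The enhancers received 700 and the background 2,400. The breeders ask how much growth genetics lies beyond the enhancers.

You may want to answer "most of it". But picture one weak enhancer variant inherited together with dozens of background SNPs. The data barely distinguish them, so a model like BayesRC may choose a neighbour. Across a genome, that leakage can produce a few hundred outside effects or a few thousand. Our 2,400 could be leakage, biology or both.

Start by running several chains and tabulating mean counts by group and component. Agreement checks convergence only, and a sensible total does not validate the split.

Next, divide counts by group sizes. Here 700/7,000 against 2,400/493,000 gives roughly twentyfold enrichment, probably an underestimate.

Now comes the step that decides the interpretation. Keep these six thousand genotypes and both groups, and simulate weights at heritability 0.25 with every causal variant in an enhancer. Repeat with growing fractions outside, refitting replicates each time. Report all scenarios that reproduce the table. If enhancers alone do so, the counts cannot establish a background contribution. Nor can they rule one out.

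Then consider variance. Multiply the small, medium and large counts by 0.0001, 0.001 and 0.01, add them within groups, and compare the shares. Severe leakage can give an inert background something like a quarter of the variance. Discount background variance or small effects only if your simulations show substantial leakage.

After that, look for better evidence of missed loci. Add inclusion probabilities across 50 kb windows, because neighbours share signal, and seek well-supported large effects in weak linkage disequilibrium with the enhancers.

Finally, compare validation accuracy against a model without groups. An excellent annotation can improve prediction, while a modestly enriched one may add nothing.

Remember that these rough leakage sizes rest on idealised cattle simulations. They are not correction factors for salmon, which is why we simulate with our own fish.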